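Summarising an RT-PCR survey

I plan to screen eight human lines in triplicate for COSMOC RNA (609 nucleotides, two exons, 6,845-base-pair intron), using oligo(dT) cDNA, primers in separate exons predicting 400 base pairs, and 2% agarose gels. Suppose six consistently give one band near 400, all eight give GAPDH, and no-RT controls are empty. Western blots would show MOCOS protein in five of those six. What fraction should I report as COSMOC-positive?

The main thing that could mislead you is an unintended product, since a gel shows size without establishing sequence. To change your count, though, it would have to be reproducible, depend on reverse transcription, run near 400 base pairs and be the only band in that line. That is an unlikely coincidence with reasonably specific primers. Genomic DNA is a poor explanation too, because the intron would make the product about 7.2 kilobases and your no-RT controls are empty. Sequencing one band would confirm its identity cheaply, but nothing here suggests a problem.

The Western blots don't reduce the count. MOCOS protein comes from a different gene, so its absence in one line says nothing decisive about whether COSMOC RNA is there. GAPDH shows that the two negative lines yielded usable cDNA, although they could still contain COSMOC below your detection limit.

Report six of eight lines, or 75%, as COSMOC-positive by RT-PCR under these conditions, and describe the other two as not detected. Note separately that five of the six positive lines had detectable MOCOS protein.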